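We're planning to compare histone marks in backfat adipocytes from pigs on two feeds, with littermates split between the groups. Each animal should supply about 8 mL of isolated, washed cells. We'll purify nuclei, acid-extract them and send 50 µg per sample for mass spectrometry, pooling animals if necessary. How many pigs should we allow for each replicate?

Genetic background is the first thing most reviewers would query, and splitting litters takes care of it.

Before counting pigs, look at the enrichment that precedes your extraction. When such a step is wasteful and dispensable, a whole design can grow up around a shortage that the method created.

Nuclear purification may be doing that here. Human white adipocytes extracted whole can yield two to three times as much protein as their isolated nuclei, around 100 µg per 10 mL, of which some 60–70% is histone. The evidence is thin, the loss unexplained, and pigs untested. But their cells are similarly fat-filled, so I suspect you might pool needlessly and halve your independent replicates.

Divide a pilot batch between your method and one with no nuclear isolation. For the latter, homogenize drained cells in 0.33 M sulfuric acid, initially volume for volume. Spin for 10 minutes at 250 × g, remove the oil, and remix all that remains. Rotate for 2 hours and clear for an hour at 100,000 × g, both at 4°C. Precipitate with 25% trichloroacetic acid, measure protein, and blot H3 against whole cells at equal cell equivalents. If direct extraction reliably provides 50 µg of histone-rich protein per 8 mL, adopt it and use one pig per replicate.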